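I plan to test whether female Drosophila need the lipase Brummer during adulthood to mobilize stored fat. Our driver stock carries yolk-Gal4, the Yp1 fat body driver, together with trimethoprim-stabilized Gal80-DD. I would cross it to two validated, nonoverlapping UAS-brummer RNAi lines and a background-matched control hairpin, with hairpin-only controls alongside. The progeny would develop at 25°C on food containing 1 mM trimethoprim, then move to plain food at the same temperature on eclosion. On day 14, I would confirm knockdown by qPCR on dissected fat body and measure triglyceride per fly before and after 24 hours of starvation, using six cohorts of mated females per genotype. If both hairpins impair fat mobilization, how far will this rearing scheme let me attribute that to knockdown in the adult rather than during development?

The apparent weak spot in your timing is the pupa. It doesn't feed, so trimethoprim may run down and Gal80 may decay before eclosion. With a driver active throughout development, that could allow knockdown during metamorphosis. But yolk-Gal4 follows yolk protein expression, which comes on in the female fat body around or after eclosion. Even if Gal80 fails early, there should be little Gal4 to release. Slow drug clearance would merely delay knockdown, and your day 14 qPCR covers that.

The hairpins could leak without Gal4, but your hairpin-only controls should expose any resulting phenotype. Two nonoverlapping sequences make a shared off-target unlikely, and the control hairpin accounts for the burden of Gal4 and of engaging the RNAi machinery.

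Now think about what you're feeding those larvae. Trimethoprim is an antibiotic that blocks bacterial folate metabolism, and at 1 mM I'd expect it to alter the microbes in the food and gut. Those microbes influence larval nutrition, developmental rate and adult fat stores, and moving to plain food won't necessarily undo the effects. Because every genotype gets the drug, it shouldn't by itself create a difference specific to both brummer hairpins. When would the drug actually mislead you? It would if you were comparing treated flies with untreated ones, because larval nutrition and knockdown would then change together. Your comparisons are between genotypes raised on the same food at the same temperature, so that confound doesn't arise. Likewise, incomplete repression would threaten your timing if the driver were active in developing fat body, but yolk-Gal4 itself confines knockdown to the adult female.

What remains is how to word the claim. Knockdown spans much of the first two weeks, including early maturation, so the result will speak to adulthood as a whole. The flies may also enter starvation with larger stores, and measuring triglyceride both before and after lets you separate that from how much they consume.

Go ahead with the rearing as planned. If both hairpins lower brummer and impair mobilization while the controls behave normally, you can attribute the defect with good confidence to knockdown in the adult female fat body.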